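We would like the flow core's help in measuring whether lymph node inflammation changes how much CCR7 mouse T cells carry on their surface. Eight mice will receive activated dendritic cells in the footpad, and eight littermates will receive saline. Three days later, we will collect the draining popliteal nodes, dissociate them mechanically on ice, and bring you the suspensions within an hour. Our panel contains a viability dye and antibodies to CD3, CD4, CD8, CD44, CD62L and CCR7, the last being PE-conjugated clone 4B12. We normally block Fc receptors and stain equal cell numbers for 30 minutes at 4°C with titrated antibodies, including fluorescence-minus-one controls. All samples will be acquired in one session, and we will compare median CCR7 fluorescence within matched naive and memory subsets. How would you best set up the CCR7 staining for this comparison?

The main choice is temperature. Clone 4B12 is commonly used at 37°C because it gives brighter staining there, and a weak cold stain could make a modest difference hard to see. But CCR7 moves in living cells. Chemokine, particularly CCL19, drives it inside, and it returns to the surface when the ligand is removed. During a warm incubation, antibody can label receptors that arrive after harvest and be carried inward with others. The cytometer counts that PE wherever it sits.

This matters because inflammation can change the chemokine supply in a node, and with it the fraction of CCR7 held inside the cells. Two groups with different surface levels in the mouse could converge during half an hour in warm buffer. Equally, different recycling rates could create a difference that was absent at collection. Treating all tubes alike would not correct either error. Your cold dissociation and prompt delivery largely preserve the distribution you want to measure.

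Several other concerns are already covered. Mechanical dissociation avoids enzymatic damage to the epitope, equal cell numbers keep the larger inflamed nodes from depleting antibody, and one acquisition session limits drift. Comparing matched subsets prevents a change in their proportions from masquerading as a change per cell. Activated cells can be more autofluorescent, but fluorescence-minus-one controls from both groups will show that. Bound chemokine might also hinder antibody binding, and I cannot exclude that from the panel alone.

It would bias the very comparison you want, since the nodes with more chemokine would seem to carry less receptor. Separating those explanations means removing the ligand while trafficking is still stopped. There is some experimental evidence that CCL19 can reduce 4B12 binding and that brief acid treatment reverses this, though reports are mixed and your own cells must settle it.

I would stain paired acid-washed and mock-washed aliquots from all sixteen mice at 4°C, each with a fluorescence-minus-one control. As a starting recipe, use ice-cold 0.2 M acetic acid with 0.5 M NaCl, followed promptly by excess cold buffered medium and two washes. First load cells from a spare node with CCL19 on ice and try exposures of 15 to 60 seconds. Take the shortest that recovers the signal while preserving viability, subset markers and CCR7 staining on unloaded cells.

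Report both background-subtracted medians within each subset. If the dim group catches up after washing and the other holds steady, occupancy is the likely explanation. Use the stripped samples to judge how much CCR7 is on the surface, and the paired difference as a rough index of how much was hidden.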